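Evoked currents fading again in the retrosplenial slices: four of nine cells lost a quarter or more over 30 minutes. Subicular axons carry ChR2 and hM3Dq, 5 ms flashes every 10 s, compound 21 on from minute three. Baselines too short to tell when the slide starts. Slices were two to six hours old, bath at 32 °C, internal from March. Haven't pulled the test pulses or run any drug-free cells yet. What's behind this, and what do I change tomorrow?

My best bet is rundown from the stimulation or creeping access resistance. Compound 21 is also a candidate, because activating hM3Dq on terminals can suppress evoked release, though that may not hold at this synapse. I can't separate these without drug-free cells.

Tonight I'll pull the test pulses. If the four faders are the cells whose series resistance rose more than 20%, it's access, and I need to exclude them and try larger tips. I'll also plot loss against slice age. If the oldest slices account for it, I'll stop at four hours.

Tomorrow I'll use 1 to 2 ms flashes every 20 to 30 seconds at about half-maximal intensity, giving ChR2 and the terminals longer to recover. The March internal goes too, since ATP and GTP degrade. Fresh solution stays on ice, and 32 °C is fine.

Each cell gets five minutes to settle and ten minutes of flat baseline, then vehicle or 1 µM compound 21, alternating, with one cell per slice. I'll add paired flashes 100 ms apart and build to about six cells per group.

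Equal fading in both groups means rundown. Fading only in drug, with steady access and a rising paired-pulse ratio, suggests reduced release, which I'd check in ChR2-only slices before crediting hM3Dq. If those stay flat, I can't count on terminal hM3Dq to activate this pathway. If vehicle cells still slide, I'll switch to field recordings or perforated patch to take dialysis out of it.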